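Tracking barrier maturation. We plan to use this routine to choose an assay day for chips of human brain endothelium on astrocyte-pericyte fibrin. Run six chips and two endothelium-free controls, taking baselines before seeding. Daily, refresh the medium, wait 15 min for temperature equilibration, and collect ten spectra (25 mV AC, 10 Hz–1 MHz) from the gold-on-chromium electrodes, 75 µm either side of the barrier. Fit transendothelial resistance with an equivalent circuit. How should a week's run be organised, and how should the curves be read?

With electrodes this close, I first wonder whether measuring could injure the cells. However, 25 mV across 150 µm is under 2 V/cm, and even the whole voltage across one membrane would be well below the few hundred millivolts needed for electroporation. Heating and electrochemistry should also be negligible.

Could electrode or gel drift imitate maturation? It would need to rival the cellular signal, but the circuit fit should separate electrode polarisation and bulk resistance from the barrier, and the endothelium-free chips will reveal remaining drift.

I would therefore run it as planned. Take baselines on day zero, then measure all eight chips at the same time daily, staggering medium changes so each gets its 15 minutes. Average the ten fits into one value per chip, subtract its baseline, multiply by barrier area, and plot alongside the controls. I expect resistance to rise over several days and level off while the controls stay roughly flat. Choose the earliest day on which most chips have held a plateau for two consecutive readings. A later fall suggests barrier deterioration, an abrupt drop in one chip suggests a leak or detachment, and curves still rising on day seven call for a longer run.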